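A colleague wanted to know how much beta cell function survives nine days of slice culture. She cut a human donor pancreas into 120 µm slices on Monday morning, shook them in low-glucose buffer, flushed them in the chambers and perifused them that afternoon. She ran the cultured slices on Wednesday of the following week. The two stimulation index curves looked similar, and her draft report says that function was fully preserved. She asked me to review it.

The conclusion does not follow, because Monday's reference is probably too low. Slicing temporarily weakens the insulin response to glucose, and a few hours of shaking and flushing do not appear to bring it back. A culture could lose considerable function and still match that reference.

For the next donor, she should take the baseline after about 24 hours of recovery. The slices should rest at 30 °C in medium with protease inhibitors, changed every 8–12 hours, on coated dishes with a gas-permeable base. Submerged transwells risk starving their cores of oxygen. She can then wash and perifuse as usual, divide each fraction's insulin by mean basal insulin, and compare the area under that curve with the same donor's day-nine area.

No correction factor can rescue the present data, so the report should identify its reference as same-day and drop the claim of full preservation. Evidence for the recovery period is still limited, and she can check it by dividing consecutive slices between same-day and next-day runs.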